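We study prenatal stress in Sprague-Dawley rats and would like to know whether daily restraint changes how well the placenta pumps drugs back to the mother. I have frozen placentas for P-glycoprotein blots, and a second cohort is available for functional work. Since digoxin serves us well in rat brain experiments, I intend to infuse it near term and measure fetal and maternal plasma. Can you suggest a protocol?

Build it around paclitaxel, which is wide and lipophilic. Rats, like mice, have two syncytial layers coupled by gap junctions. In mice, narrow drugs that cross membranes slowly, including digoxin, seem to travel through those junctions past the P-glycoprotein between the layers. Your brain experience therefore offers no assurance.

Extending this to rats is an inference, so first pilot paclitaxel with and without an inhibitor. Then infuse age-matched pregnancies to steady state, determine unbound fractions (fu) by equilibrium dialysis in stressed and control animals, and compare (fetal concentration × fetal fu)/(maternal concentration × maternal fu).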